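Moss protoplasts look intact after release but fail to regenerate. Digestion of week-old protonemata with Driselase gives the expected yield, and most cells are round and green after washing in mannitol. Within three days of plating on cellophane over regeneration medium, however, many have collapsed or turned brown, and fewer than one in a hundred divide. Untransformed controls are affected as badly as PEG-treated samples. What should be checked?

Check the osmotic strength of the regeneration medium first, since the cells collapse only after plating. Plates and any top agar typically need 6 to 8% mannitol and 10 mM calcium chloride, following washes in about 8.5% mannitol. Remake them, including 5 mM ammonium tartrate.

Next, consider heat and drying. Cool top agar to about 37 to 40 °C, use moist plates, and seal them. Residual Driselase or overdigestion can also kill cells later, so digest for 30 to 60 minutes and wash gently three times. Some cellophane is inhibitory unless boiled and rinsed before autoclaving.

To separate these, split one preparation between old plates, fresh plates with and without cellophane, and liquid regeneration medium. Survival only in liquid implicates plating, while death everywhere suggests trying another Driselase lot and fresh tissue.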